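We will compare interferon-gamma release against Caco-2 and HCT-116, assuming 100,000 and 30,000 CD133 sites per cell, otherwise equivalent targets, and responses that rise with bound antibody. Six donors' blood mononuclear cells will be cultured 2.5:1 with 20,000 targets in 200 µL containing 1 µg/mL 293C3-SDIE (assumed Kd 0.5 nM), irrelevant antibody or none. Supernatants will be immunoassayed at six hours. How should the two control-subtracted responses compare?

Let's first check whether Caco-2 could use up the antibody, since that would compress the difference between your lines. At about 150 kDa, 1 µg/mL is 6.7 nM, or roughly 800 billion molecules in 200 µL. Your 20,000 Caco-2 cells carry 2 billion sites and the HCT-116 cells carry 0.6 billion, so antibody is in about 400-fold and 1,300-fold excess. Fc receptors on 50,000 mononuclear cells add perhaps a few billion sites, which is still negligible. With a Kd of 0.5 nM, occupancy is 6.7 divided by 7.2, or about 93%, on both lines. Depletion would need around a hundred times more sites to begin to matter.

Timing also looks comfortable. A typical association rate of roughly 100,000 per molar per second gives a binding half-time of about 15 minutes, so the targets are coated for most of the incubation. Natural killer cells begin secreting interferon-gamma within a few hours, which fits your six-hour harvest.

The tighter constraint is effector number, because you have only roughly 2,500 to 7,500 natural killer cells per well. If several hundred to a thousand each released something like 10 femtograms, you would have a few tens of pg/mL. That is a rough estimate, but it is within reach of a sensitive immunoassay. A weak donor could approach the detection limit, particularly with HCT-116, but this would not reverse the order.

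You should see the larger control-subtracted response against Caco-2, with about 93,000 occupied sites per cell compared with 28,000 on HCT-116. The 3.3-fold difference in antigen is preserved in bound antibody. The cytokine ratio need not be 3.3, because activation has a threshold and a ceiling. Subtract each line's own irrelevant-antibody value, which should be close to its no-antibody value, and compare the lines within each donor.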